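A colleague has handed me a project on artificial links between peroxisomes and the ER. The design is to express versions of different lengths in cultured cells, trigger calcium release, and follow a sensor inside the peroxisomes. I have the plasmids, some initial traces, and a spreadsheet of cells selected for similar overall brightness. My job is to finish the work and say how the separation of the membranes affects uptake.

These traces come at the end of a chain: a protein is made, some of it reaches peroxisomes, and it adds bridges to those ACBD5 already provides. Overall brightness tells me only about the first event. A different linker might reach the organelle poorly, or collect peroxisomes near the nucleus, where the ER may behave differently. I could mistake either for a spacing effect.

So I need to reselect cells by signal on peroxisomes, within the range all versions share, and see whether differences hold at similar distances from the nucleus.

I also need to remove the native support, since a version that helps normal cells may fail without it. I'll run every version and a non-bridging control with ACBD5 siRNA and with control siRNA, confirm the loss, and test whether version and depletion interact across separate transfections. I'll keep resting ratios, peaks and rises, with cytosolic recordings alongside.

The precedent is slim and this matching is unproven, so a small trial comes first. I'll claim spacing only with different gaps by electron microscopy and comparable targeting, position, contact extent and cytosolic signals.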